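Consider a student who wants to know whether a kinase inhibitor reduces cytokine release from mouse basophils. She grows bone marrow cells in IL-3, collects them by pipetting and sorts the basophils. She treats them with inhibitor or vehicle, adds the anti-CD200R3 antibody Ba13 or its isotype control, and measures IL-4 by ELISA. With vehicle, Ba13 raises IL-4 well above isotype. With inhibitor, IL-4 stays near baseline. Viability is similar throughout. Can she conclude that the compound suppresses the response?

Data like these arise when an antibody crosslinks an activating receptor and the cells secrete IL-4 into the medium. A low reading can reflect either suppressed cells or a stimulus that never worked.

The second possibility matters in unsorted, enzyme-digested mouse lung. There, Ba13 at 1 µg/mL can leave cytokines at baseline even though the basophils respond to the anti-FcεRIα antibody MAR-1 within 3 hours. The reason is unknown and laboratories report mixed results, so anyone using lung should compare the two antibodies directly.

This student's basophils come from marrow culture and were never digested. Her vehicle wells also show that Ba13 activates them. She should therefore keep her stimulus and use the ordinary analysis.

For each treatment, subtract mean isotype IL-4 from mean Ba13 IL-4 to obtain net release. Then calculate:

Percent inhibition = 100 × (1 − net release with inhibitor ÷ net release with vehicle).

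Repeat with cultures from separate mice, treating each mouse as one replicate. Since viability is preserved, a consistent reduction shows that the compound suppresses CD200R3-triggered IL-4 release.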